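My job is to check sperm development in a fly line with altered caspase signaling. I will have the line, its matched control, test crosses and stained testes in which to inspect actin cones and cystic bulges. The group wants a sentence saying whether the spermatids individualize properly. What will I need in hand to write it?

If the cones are scattered and the bulges shrunken, I have evidence of a defect. The harder case is if everything looks good, because a fertile line with neat cones and large bulges can have only about half its cysts right. That is known from one mutant, and I can't say how widely it holds. Perhaps the good cysts supply enough sperm. Whatever the reason, counting offspring won't settle my question.

So I need electron micrographs of the line and its control, from two to three testes each at minimum. I'll take central cysts with differentiated mitochondrial derivatives, since young ones share cytoplasm anyway. I could still mistake a slow cyst for a failed one, which is why the control gets exactly the same scoring.

My sheet needs one column for whether all 64 spermatids have their own membranes and another for retained cytoplasm, since enclosure doesn't guarantee clearance.

If either column is clearly worse than the control, I'll write "defective." If neither is, I'll give counts and write "no large defect detected." Without micrographs, my sentence will cover only fertility and cones.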